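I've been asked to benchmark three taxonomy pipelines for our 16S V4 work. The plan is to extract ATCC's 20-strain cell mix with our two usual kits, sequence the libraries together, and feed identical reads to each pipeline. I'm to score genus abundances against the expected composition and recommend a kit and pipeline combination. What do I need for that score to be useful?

First I need to know whether the answer key is a fair test. This mix, in one lot if not more, returns too much *Bacillus* across kits and pipelines. Its share can top 30% when the calculation says about 6%. That could dominate my score and even reward a pipeline for discarding real *Bacillus* reads. The same methods get within threefold on each genus of the ZymoBiomics cell mock, so adding that mock is my most important change.

1. I'll extract both mocks in duplicate with both kits, making eight extracts, and run all reads through all three pipelines.

2. I'll multiply each strain's certified cell fraction by its 16S copy number, divide by the total, and sum by genus.

3. I'll inspect observed/expected ratios for each mock before averaging anything. I'm looking for a severe distortion that every combination shares.

4. If *Bacillus* is high and my arithmetic holds, I'll measure *Bacillus* and total 16S in the existing extracts by calibrated qPCR, with primers outside V4. A share near expectation points to library PCR or analysis, which I'd fix first. A high share with both kits puts the excess in the extracted DNA. That could reflect either the vial or a common extraction bias, but I couldn't blame the software.

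5. I'll list missing genera separately. Standard V4 primers amplify the mix's *Cutibacterium acnes* poorly, and a pipeline can lose it entirely, so the ATCC reads remain useful for finding gaps.

6. I'll score average fold error on both mocks, unless one is badly skewed in the same way throughout. That one would get its own figure and no weight in the abundance ranking.

Eight Zymo species would make a simple test, so I'll label the recommendation provisional. I'm ordering the second mock before booking the run, and I'll recommend the combination that does best on whatever remains eligible.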